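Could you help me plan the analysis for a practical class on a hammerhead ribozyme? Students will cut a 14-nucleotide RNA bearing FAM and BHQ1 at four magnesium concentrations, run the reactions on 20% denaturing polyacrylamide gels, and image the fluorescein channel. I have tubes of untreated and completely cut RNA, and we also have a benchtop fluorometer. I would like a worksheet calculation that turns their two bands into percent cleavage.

Build the worksheet around two extra lanes on every gel, containing equal moles of your untreated and completely cut RNA. Add no-ribozyme and inactive-ribozyme controls to mark the full-length position.

Have students image before staining, subtract background, and calculate f by dividing the cut standard's intensity by the untreated standard's. Percent cleavage is then 100 × P/(P + f × S), where P is the lower band and S is the upper. They should check that P + f × S is similar in all equally loaded lanes.

Above all, do not let them take f from the fluorometer or the Förster equation. BHQ1 that works well in a tube can stop doing most of its job in a denaturing gel, probably because the run modifies it. The uncut RNA can glow more than half as strongly as its product. If the true f were 2, a student using 10 would report a half-finished reaction as about 17% cleaved.

How much quenching survives is poorly documented for different probes, so let the class compare both standards in the fluorometer and on the gel.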